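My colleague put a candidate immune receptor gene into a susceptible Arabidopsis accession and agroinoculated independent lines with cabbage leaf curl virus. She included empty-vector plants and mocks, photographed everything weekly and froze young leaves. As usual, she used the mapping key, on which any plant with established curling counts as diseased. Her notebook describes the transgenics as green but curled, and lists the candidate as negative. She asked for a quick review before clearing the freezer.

The words "green but curled" deserve another look. On this key, curling condemns a plant however little it yellows. Yet a single gene can suppress yellowing and lower virus tenfold or more while curling hardly changes, so the negative call is premature.

She should have the photographs coded and score yellowing and curling separately at every date, from 1 for absent to 5 for severe throughout, against each line's mocks. The scores must stay separate. Each should be compared with empty-vector plants by Mann–Whitney tests corrected for multiple comparisons, without requiring a healthy appearance.

The frozen leaves should go to qPCR, with control load divided by line load giving the fold reduction. This pattern rests on limited evidence, so she must check whether greenness really tracks load.

Less virus and less yellowing in independent lines, repeated with yellowing specified in advance, would show resistance with incomplete protection. Bombardment should then confirm that the receptor is not simply hindering Agrobacterium. If nothing improves, she should check the splice isoform and protein before closing the case.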